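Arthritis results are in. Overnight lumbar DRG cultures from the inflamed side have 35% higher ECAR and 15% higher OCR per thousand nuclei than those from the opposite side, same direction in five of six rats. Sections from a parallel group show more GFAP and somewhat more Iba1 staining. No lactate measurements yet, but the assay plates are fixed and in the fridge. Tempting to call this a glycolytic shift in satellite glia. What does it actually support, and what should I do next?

It supports higher metabolic activity per nucleus in mixed cultures from the inflamed side, but I can't yet call it glycolytic or glial. In overnight adult rat DRG cultures, I expect neurons to dominate both ECAR and OCR despite being a small minority, probably because they are so large. Activated glia or macrophages could contribute more, so that needs checking. ECAR includes acid from respiratory CO2, and OCR rose too. GFAP suggests glial activation in other animals, without locating the flux in these wells. Five of six is encouraging, though I need the paired effect and confidence interval, with rat as the unit.

My next steps, in order:

1. I'll stain the fixed plates for beta III tubulin, glutamine synthetase or FABP7, and Iba1, checking cell loss against the original counts. If the ECAR difference tracks neuron or macrophage fraction, composition becomes the leading explanation. Similar proportions would favor a change per cell.
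2. I'll revisit raw rates, nuclear counts and each rat's ECAR/OCR ratio. The averages imply only about a 17% rise in that ratio, which is at least independent of counting errors.
3. In the next cohort, I'll run a glycolytic rate assay with 0.5 µM each of rotenone and antimycin A, then 50 mM 2-deoxyglucose, and measure lactate release in sister wells. Higher CO2-corrected proton efflux plus higher lactate would establish increased glycolysis. I'll include sham rats, since the opposite side can also respond.
4. On those plates, I'll wash uncoated sister wells from each side repeatedly soon after plating to remove the weakly adherent neurons, keeping the overnight timing because glia drift in culture. I'll stain to check what remains, then scale rates to the mixed wells' non-neuronal counts. If those cells could explain the increase, I'll test CD11b depletion too. If yields are poor, I'll pool matched ganglia and count each pool as one replicate.

A large enough increase in macrophage-depleted glia would support a satellite glial shift, provided Schwann cells are a small fraction. Little signal from well-populated washed wells would favor neurons, although washing can remove attached satellite glia, and glia may behave differently alone. For now, I'll write that cultures from the inflamed side show higher extracellular acidification with a smaller rise in oxygen consumption.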